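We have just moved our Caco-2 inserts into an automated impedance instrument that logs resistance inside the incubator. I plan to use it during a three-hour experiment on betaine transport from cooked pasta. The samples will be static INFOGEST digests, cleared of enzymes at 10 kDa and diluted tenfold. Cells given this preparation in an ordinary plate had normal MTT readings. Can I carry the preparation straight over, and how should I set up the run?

Best answer: The instrument will record the barrier nicely, but your preparation may damage it. Even with the intact enzymes gone, a tenfold-diluted 10 kDa filtrate can cause a steep fall in resistance. MTT reports metabolism and usually misses this, so extra betaine could leak between cells that appear healthy. Switch to a 3 kDa cutoff, which generally keeps monolayers tight at 1:10.

1. Run a water digest beside the pasta and carry it through every step.
2. Clarify the finished intestinal digests at 4,500 × g for 10 minutes at 4°C.
3. Load the supernatants into 3 kDa units and spin at 4,000 × g for 60 minutes at 4°C. Assay betaine in both the load and the filtrate to establish recovery.
4. Filter at 0.22 µm and keep at −80°C.
5. Prepare 1:10 dilutions in DMEM without serum or phenol red. If you need a simpler buffer for your assay, validate the barrier in it afresh, particularly if it is low in calcium.
6. Wash the monolayers, log resistance immediately before dosing, and record through the full three hours. Include inserts given only medium, because the wash can move the trace too.
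7. Export the fitted resistance values and calculate 100 × (treated end / treated start) / (control end / control start). Accept a condition only if this reaches 80% and viability also reaches 80% of control.

If the water digest falls short, suspect the digestive fluids. If only the pasta does, suspect compounds released from it. Either result calls for more dilution. Moving up to 1:5 needs its own test, because tolerance at that strength varies with the food and exposure time.

This approach has a small evidence base and has not worked uniformly across labs. Make your first run a pilot, with one or two 10 kDa wells if you want to see the difference in your system.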